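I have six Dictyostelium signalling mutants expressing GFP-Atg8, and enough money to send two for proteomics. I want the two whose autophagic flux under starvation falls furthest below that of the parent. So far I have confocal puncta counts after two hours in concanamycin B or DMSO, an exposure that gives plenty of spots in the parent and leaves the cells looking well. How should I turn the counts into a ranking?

Before ranking anything, find out whether two hours of drug also adds spots to cells that cannot make autophagosomes. GFP-Atg8 can label aggregates and other membranes, even in cells that look well. Such spots would inflate apparent flux and could hide your best candidate.

1. Put the same reporter into an atg1 knockout of your parent. A partly defective mutant will not serve.
2. Give parent and knockout drug or DMSO in your starvation buffer for 30, 60, 90 and 120 minutes. Aim for about 200 cells per group and time across three independent experiments. Track viability, because the knockout tolerates starvation poorly.
3. Check the block in parallel cells loaded overnight with FITC-dextran and TRITC-dextran. Neutralized compartments turn yellow.
4. For each strain and time, calculate Δ, the mean puncta per cell with drug minus the mean with DMSO. Judge the knockout by Δ, since it may have aggregates from the start.
5. Your shortest usable exposure is the first with impaired lysosomes and a reproducibly positive parental Δ. Your ceiling is where knockout Δ leaves zero, or earlier if counts saturate or cells deteriorate.
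6. Pick one time between them for all strains, even if the block is still partial. At that exact time, confirm that the confidence interval for knockout Δ excludes effects big enough to change your shortlist. If no time qualifies, change the dose or drug.

If two hours lies outside this window, collect the counts again. Then rank by log2(drug mean/DMSO mean), calculated per experiment. Keep Δ and both means alongside, because a mutant with a high baseline gets a lower ratio for the same accumulation.

Before paying for proteomics, confirm your two choices with protease inhibitors timed the same way. The ranking is relative, and the knockout cannot tell you whether a drug itself induces real autophagy.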